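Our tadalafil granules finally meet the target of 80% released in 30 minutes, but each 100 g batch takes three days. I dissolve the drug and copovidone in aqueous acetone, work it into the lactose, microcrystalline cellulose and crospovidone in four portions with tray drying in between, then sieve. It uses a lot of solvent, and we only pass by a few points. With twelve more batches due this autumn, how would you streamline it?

I would aim for one addition and one drying step. If you have a small fluid bed, spray your existing solution onto the powders, starting around 1 to 3 g/min with a product temperature of 30 to 35 °C. That should bring a batch within a day, and faster drying often improves release by leaving less time for crystallisation. The equipment must be rated for acetone.

Without one, cut the liquid volume, since that is what forces four portions. Check tadalafil solubility with copovidone present at about 0, 5, 10 and 20% water in acetone, then work at roughly 80% of the best value. Replacing some lactose with cellulose, plus 2 to 5% colloidal silica, lets the bed hold more and may get you down to two additions. Check release on a small portion first, since drying with cellulose slows some formulations and speeds others. Dry thin layers at 40 °C, ideally under vacuum.

For more dissolution margin, keep half the crospovidone back until after drying and sieve finer, around 250 micrometres, because copovidone binds granules tightly. Next try 0.5 to 1% sodium lauryl sulfate. Alternatively, load the solution onto the lactose and all the crospovidone, and blend in the cellulose after drying so it cannot hold the drug inside the granules. The bed will take less liquid, so keep this only if release clearly improves.

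If you don't need a solid dispersion, try aqueous granulation of micronised tadalafil with surfactant, which eliminates acetone altogether.

Trial one batch against your current process, checking release, uniformity, residual acetone and release again after two weeks at 40 °C and 75% humidity. If it holds and batches can be pooled, make three 400 g runs.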